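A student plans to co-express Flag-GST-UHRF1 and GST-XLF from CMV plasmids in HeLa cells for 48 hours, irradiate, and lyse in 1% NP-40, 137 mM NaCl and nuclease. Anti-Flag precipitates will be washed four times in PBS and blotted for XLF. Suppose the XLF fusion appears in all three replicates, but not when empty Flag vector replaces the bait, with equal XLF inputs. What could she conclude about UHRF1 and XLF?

The bait and prey both carry GST, which forms a stable dimer. When the two fusions are made in the same cell, their GST portions can pair regardless of whether UHRF1 binds XLF. With similar expression and random pairing, roughly half of the bait molecules would have a GST-XLF partner. Assembly during translation and XLF's own dimerization could reduce that share, but even a tenfold reduction would leave about 5%, easily enough for a convincing blot and comparable to the recovery of many real partners.

The procedure would not remove these mixed dimers. They have up to 48 hours to accumulate, and GST stays dimeric at submicromolar concentrations. Neither 1% NP-40 nor four PBS washes should separate them efficiently, while nuclease only removes nucleic acid bridges. The empty Flag vector lacks GST as well as UHRF1, so its clean lane excludes sticking to beads or antibody but cannot identify which part of the bait captures the prey. Equal inputs and three matching replicates are expected under either explanation.

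Overexpression is a secondary concern. CMV-driven levels, perhaps roughly ten to a hundred times endogenous, could populate a weak complex that is normally scarce. That would limit a physiological claim, but it requires some affinity between the proteins, whereas GST pairing requires none and can account for the entire band.

She could therefore conclude only that the two fusions co-precipitate, which is likely whether or not UHRF1 and XLF interact. She should remove GST from at least one partner, for example by using Flag-UHRF1 with HA-XLF, and test Flag-GST alone against GST-XLF, which will probably reproduce the band. Co-precipitation of the endogenous proteins would then support association at natural levels, with an unirradiated comparison needed for any claim of damage dependence.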